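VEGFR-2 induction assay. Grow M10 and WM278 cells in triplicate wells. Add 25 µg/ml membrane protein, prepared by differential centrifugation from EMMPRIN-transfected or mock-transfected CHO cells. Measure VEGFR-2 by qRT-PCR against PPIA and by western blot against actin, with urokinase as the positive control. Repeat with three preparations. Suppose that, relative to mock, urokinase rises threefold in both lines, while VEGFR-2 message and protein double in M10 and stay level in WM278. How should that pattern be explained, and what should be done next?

The urokinase result shows that the membranes are active and that both lines can respond to them. An inactive preparation or a general inability to sense EMMPRIN therefore cannot explain the flat VEGFR-2 result in WM278. In M10, message and protein agree despite being measured by different methods against different references, which makes a normalisation artefact unlikely.

Crude membranes carry many CHO proteins, so one might ask whether something else in them causes the induction. The mock membranes supply essentially the same background at the same dose, however, and the three preparations guard against an odd batch. Passive carry-over of material would also be expected in both lines, whereas VEGFR-2 rises in only one.

The difference most likely lies in how the two lines regulate VEGFR-2. WM278 might lack a required signalling component, keep the gene in an unresponsive chromatin state, or already express it near its maximum. These data do not choose among those mechanisms.

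The pattern should be reported as a cell-line-dependent response: EMMPRIN-bearing membranes induce urokinase in both lines, but induce VEGFR-2, about twofold, only in M10 under these conditions. Next, compare basal VEGFR-2 in the two lines and run a dose and time course to learn whether WM278 is unresponsive or merely slower or less sensitive. Then use M10 to identify the pathway, and ask whether its extra receptor increases signalling in response to VEGF.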